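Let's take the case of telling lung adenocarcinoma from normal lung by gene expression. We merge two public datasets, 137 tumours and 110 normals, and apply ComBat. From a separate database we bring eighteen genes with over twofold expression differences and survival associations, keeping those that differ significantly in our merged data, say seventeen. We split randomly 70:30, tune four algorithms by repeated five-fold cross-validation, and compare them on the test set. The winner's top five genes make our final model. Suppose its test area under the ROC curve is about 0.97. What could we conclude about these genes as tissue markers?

A test set gives an unbiased estimate when it plays no part in model selection. Ours helped filter the genes and pick the algorithm, so we should ask how much optimism that adds. The candidates came from a separate database, our filter removed only one of eighteen, and we compared just four algorithms on about 74 samples. So little choice might add roughly a hundredth or two to the area, but cannot manufacture 0.97, and tumour and normal lung differ greatly in expression. We can conclude that these five genes together distinguish adenocarcinoma from normal lung very well, and expect strong discrimination in comparable tissue from new patients.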